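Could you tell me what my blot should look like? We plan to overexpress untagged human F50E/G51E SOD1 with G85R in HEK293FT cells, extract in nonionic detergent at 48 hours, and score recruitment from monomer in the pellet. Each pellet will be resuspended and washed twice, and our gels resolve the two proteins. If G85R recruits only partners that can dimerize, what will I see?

Carryover of supernatant is the usual concern, but your two washes cover that. What concerns me is that your test needs a redesigned protein to be soluble by default. Whenever such a protein can sediment unassisted, "recruited" and "not recruited" both give a band. Expect monomer in your pellet even if G85R ignores it, which could lead you to conclude wrongly that dimerization is dispensable.

Although nearly native when purified, untagged F50E/G51E pellets about as heavily as the ALS mutant A4V under your conditions, probably partly because it lacks a stabilizing partner subunit. Its fluorescent fusions look soluble, so microscopy would give you no warning.

Add dishes with monomer alone, wild type alone and A4V alone, and express each as a pellet-to-supernatant ratio. Compare the monomer with and without G85R at 24 and 48 hours. Read any shift as influence, and claim recruitment only with separate evidence that the proteins associate.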